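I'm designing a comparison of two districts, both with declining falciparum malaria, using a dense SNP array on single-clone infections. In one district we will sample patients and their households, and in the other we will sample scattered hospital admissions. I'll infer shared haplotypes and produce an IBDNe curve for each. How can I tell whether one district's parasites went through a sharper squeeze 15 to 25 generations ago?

Comparing trough depths directly could mislead you. In simulated declines of this species, segments with ancestors under 1.5 generations back create part of an artificial trough in that very window. Removing them greatly reduces it, while a 4 cM threshold preserves them. Household sampling may collect more such relatives, so your curves might differ despite identical histories.

The effect is not consistent across labs, so measure it for your design. Simulate one smooth decline with the parasite's recombination rate and your array's markers, save the genealogies, and sample it both ways. Discard true segments younger than 1.5 generations and calls overlapping them in the same pair. Fit true and called segments with and without that step.

If the trough shrinks, relatives may contribute to your real contrast. If it lingers only in calls, suspect calling errors and prefer hmmIBD, checking it at your array's density and error rate. If it lingers in true segments, suspect sampling or IBDNe itself.

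Your array won't supply segment ages. Compare the districts' broad trends, and claim a squeeze in either only with independent evidence.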